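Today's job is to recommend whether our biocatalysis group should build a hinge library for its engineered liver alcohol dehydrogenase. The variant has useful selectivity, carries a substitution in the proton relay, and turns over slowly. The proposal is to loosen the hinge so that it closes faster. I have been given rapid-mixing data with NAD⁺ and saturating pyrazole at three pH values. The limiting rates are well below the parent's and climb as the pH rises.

The climb with pH catches my eye, because pyrazole has to shed a proton after it binds, and we have altered that proton's exit route. No amount of pyrazole accelerates this internal step. We could spend months loosening a hinge that already moves well.

Closure can depend on pH too, so I need a sharper test. I will measure tryptophan quenching for variant and parent across NAD⁺ and trap concentrations, using pyrazole, trifluoroethanol (no adduct) and caprate (no proton to lose). Assuming each binds the closed form, switching among them cannot change the closure constants. I will also follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen.

If only pyrazole is badly slowed, and its rate matches proton release, these data give no reason to build the library. If all three are equally slow, the hinge remains a reasonable target. Either way, I will estimate closure from a global fit of the fastest trap's traces, remembering that it may still run low, and compare it with turnover before we order primers.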